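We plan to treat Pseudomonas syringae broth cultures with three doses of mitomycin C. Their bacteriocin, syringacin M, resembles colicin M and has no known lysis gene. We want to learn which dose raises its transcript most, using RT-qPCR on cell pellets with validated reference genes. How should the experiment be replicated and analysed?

This plan induces a product without providing for its delivery. A product that never reaches its site of action can seem inert, however much is made. Thus mitomycin C gives no syringacin-dependent suppression in co-culture, probably for want of release, whereas drying and regrowth do.

That error, however, arises only when the conclusion depends on the protein getting out. Here the quantity sought is RNA within the producers. The protein may well stay inside without making the ranking wrong.

Proceed normally. Split each of four independent cultures among the three doses and an untreated control, and harvest at the same time. Average technical replicates, normalise to the reference genes, and compare log fold changes with culture as a blocking factor.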